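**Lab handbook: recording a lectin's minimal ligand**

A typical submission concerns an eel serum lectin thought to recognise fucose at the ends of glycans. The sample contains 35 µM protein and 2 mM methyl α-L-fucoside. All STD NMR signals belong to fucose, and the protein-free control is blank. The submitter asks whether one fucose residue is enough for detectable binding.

STD can miss a neighbouring sugar's essential contacts, so terminal-only signals from an oligosaccharide call for testing a methyl glycoside and a linkage isomer. Here the ligand is already the monosaccharide glycoside, so read the spectrum normally.

1. Calculate (Ioff − Ion)/Ioff for resolved protons, because this corrects for their differing reference intensities.
2. Attribute the signals to binding, because they disappear without protein.
3. Record that fucose, as its methyl glycoside, suffices at 2 mM, because no second sugar was present to help.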